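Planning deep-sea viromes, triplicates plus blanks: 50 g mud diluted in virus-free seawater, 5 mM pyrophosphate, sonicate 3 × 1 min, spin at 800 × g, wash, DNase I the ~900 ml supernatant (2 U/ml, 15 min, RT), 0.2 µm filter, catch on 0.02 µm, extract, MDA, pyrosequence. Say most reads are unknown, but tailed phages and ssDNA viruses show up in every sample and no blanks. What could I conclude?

Let's follow what could reach our final filter besides viruses. The spin and 0.2 µm filtration remove nearly all cells. Free DNA is plentiful in mud, and salt slows DNase, but seawater's roughly 50 mM magnesium comfortably exceeds our pyrophosphate, so we should retain some activity, and short fragments should mostly pass the 0.02 µm filter. Some cellular DNA may survive, which blanks won't reveal. To explain our viral hits through prophages alone, though, it would have to be abundant, and we'd see plenty of ribosomal and housekeeping genes. That is easy to check and unlikely to account for the pattern.

Next we have MDA, which strongly favours small circular ssDNA. That can shift proportions by roughly tenfold or more, but it needs a template, and our clean blanks argue against reagents supplying it.

So we could reasonably conclude that tailed phages and ssDNA viruses are consistently present in the sediments sampled, alongside much sequence with no database match. That fits poorly catalogued viral diversity, although we can't call every unknown read a new virus. We'd report presence, without inferring relative abundance or active infection, and note that RNA viruses and most giant viruses fall outside this method.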